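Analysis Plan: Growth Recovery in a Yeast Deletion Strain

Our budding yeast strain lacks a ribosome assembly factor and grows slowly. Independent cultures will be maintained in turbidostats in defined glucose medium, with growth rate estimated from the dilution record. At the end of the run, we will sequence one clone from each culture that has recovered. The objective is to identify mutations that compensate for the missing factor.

Independent wild-type cultures will run in matching vessels, with the same medium, temperature, density and duration, and will be cloned and sequenced identically. This arm is essential because turbidostats also reward general improvements, such as better nutrient use or sticking to the vessel wall. Such changes could recur in every recovered culture, so recurrence alone will not qualify a gene as a suppressor.

We will sequence both unselected ancestors and subtract their variants from their descendants, including large deletions and copy-number changes. Any gene altered in both arms will be classified as a probable culture adaptation. Changes confined to the deletion arm will be pooled by pathway, with priority for those expected to restore ribosome assembly, even if each gene is hit once.

The chance that n controls miss a gene mutated in a fraction f of wild-type lineages is (1 − f)^n. Ambiguous genes will therefore be sequenced in additional independent controls.

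Because shared mutations could also aid recovery, assignments will remain provisional until we rebuild the alleles, individually and jointly, and measure growth and ribosome profiles.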